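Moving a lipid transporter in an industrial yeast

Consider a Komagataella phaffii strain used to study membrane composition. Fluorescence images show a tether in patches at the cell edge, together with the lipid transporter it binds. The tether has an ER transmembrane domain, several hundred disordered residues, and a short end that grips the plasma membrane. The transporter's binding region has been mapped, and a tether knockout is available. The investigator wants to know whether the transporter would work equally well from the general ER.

Deleting the plasma membrane anchor looks sufficient, but a long linker may behave badly with one end free. Budding yeast Ist2 lacking residues 878–946 can mislocalize and appear to aggregate, even at native-promoter expression. A substitute anchor rescues it, suggesting that both ends need attachment. A truncation phenotype may therefore report loss of functional protein, and choosing dim clones is no dependable remedy.

1. Match the design to the question. To test the native anchor, replace it with another, such as a prenylation signal. This restores tethering and will not deliver the transporter to the general ER.

2. For relocation, graft only the binding region onto a well-behaved ER resident, facing the cytosol. In Ist2, this region is residues 704–761. The graft is an untested proposal, so build several and keep the truncation as a comparison.

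3. Hold the region away from the ER surface. Spacers of 23 or 40 residues on the ER side are reasonable starting points, borrowed from Ist2.

4. Image each construct beside the full-length tether and an organelle marker. Use the knockout, because an endogenous copy could hide defects through dimerization. Peripheral patches overlapping a tricalbin indicate contacts, while general ER targeting includes a nuclear ring. Redesign if weak signal or stray puncta recur across clones.

5. Check transporter recruitment separately, since a correctly placed protein can still bind poorly. Include a binding-site mutant to establish the cytosolic background.

6. Measure function independently with a suitable lipid reporter and, where available, a growth test. For Ist2, these are a phosphatidylserine reporter and rescue of ist2Δ psd1Δ cells without ethanolamine.

The evidence comes from one tether, aggregation has not been shown biochemically, and laboratories differ in their results. Your protein may tolerate a free linker, but establish that by imaging before relying on it.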